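A response that develops slowly cannot be told from no response until enough time has passed. In rat brain slices, the ability to weaken synapses emerges over hours after cutting, and later in aged tissue, possibly through changes in resting calcium. Tested very early, neither young adult nor aged slices respond, although both eventually will. Equal waiting times therefore don't guarantee an informative comparison.

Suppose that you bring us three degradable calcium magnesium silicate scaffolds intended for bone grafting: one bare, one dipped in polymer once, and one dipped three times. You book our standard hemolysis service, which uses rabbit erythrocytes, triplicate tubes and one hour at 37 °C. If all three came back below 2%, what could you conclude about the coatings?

You would have one early look at a system that is still changing, when even very different samples can agree at zero. Time in the tube is the counterpart of time since cutting, and your three scaffolds are the age groups. You could underestimate lysis and abandon a useful coating. The match has a limit: the slices eventually reach similar responses, whereas scaffolds can move apart.

Reactive ceramics that all pass at one hour can range from almost no lysis to about a third of the cells by 24 hours. The evidence covers only one ceramic, and ion release and rising pH are unconfirmed explanations. For now, write only "no hemolysis was detected at one hour". Then book separate 1-hour and 24-hour triplicates at identical loading, each with its own saline, water-lysed and cell-free scaffold tubes. Report both readings, and compare the coatings on the later one.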